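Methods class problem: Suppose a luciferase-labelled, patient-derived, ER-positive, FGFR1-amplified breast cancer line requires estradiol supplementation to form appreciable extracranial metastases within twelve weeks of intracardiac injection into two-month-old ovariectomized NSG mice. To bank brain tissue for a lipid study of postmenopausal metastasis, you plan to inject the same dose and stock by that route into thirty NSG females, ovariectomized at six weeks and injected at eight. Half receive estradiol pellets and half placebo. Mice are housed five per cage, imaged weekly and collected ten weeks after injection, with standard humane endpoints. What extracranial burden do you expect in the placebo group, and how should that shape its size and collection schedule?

I first need to know whether the stated estradiol dependence applies to my mice. It was established in two-month-old ovariectomized NSG females after intracardiac injection, and I am using the same strain, age, route, dose and stock. My ten-week collection also falls inside the twelve-week window.

Could FGFR1 amplification let the cells grow without estradiol? It is associated with endocrine resistance, but this line already carried it when it failed to form appreciable metastases unsupplemented. Residual estrogen from outside the ovaries was likewise available in those hosts. An aged or obese animal might behave differently, but although my study concerns postmenopausal disease, my mice are young, and two weeks after surgery is ample for ovarian hormones to clear. I therefore expect little or no appreciable extracranial burden on placebo, and have no reason to add animals against losses from it or to collect early.

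Would low burden argue for a larger group or a longer wait instead? The premise concerns extracranial disease, so it gives me no brain metastasis rate from which to justify either. Weekly imaging will indicate which banked brains carry appreciable tumour. Keeping placebo mice longer would also confound treatment with age and time since injection, both of which could affect the lipids.

Any early losses are more likely in the estradiol arm, through metastases or pellet-related urinary retention. Imaging and humane endpoints already provide for those animals, and extra placebo mice would not replace them.

The risk that extracranial disease depletes the placebo group before collection is low. I would keep it at fifteen and collect both arms at ten weeks, as planned.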